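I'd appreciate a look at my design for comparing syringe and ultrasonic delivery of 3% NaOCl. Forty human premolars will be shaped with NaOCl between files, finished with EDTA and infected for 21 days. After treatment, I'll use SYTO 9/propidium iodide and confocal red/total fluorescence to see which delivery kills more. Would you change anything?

Take NaOCl out of the shaping stage. Combined with EDTA, it makes even uninoculated dentin stain red, inflating apparent killing. Substitute saline between files, followed by sonically activated 17% EDTA and ultrapure water.

Your 3% treatment produces background too, so give uninfected premolars each delivery method and image them identically. The first thing to try is estimating dentin's contribution from them and excluding it. Compare syringe with ultrasonic delivery on the remaining bacterial signal, and let culture decide wherever you cannot tell the two sources apart.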